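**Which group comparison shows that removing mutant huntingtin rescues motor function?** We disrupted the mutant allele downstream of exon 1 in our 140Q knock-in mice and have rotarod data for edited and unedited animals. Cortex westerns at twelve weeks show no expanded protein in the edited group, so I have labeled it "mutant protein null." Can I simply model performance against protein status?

Verify "null" first, because a surviving exon 1 fragment would change what your comparison means. At native levels, 1C2 can miss it despite the expansion, and PVDF may not retain it.

Reblot onto nitrocellulose, including the stacking region, and use mEM48 at 1:50 to detect soluble and aggregated forms. Include wild-type and repeat-matched exon 1 controls. Expect roughly 50 kDa on gradient Tris-glycine, even if your allele encodes more, but possibly 100 kDa on Tris-acetate. Reports are mixed, so compare this with your original procedure. If the fragment persists, your experiment tests truncation.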